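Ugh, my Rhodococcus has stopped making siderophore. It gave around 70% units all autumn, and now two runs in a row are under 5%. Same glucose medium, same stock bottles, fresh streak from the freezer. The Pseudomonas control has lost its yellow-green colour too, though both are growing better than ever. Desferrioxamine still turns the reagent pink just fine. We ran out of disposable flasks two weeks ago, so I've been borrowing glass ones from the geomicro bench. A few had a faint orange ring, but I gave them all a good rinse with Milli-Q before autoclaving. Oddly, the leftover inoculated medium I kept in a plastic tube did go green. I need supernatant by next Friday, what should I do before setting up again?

It's almost certainly iron from the borrowed flasks, so get new plastic ones before setting up again. The orange rings were probably iron oxide, which Milli-Q won't remove. Extra iron explains both the better growth and the loss of siderophore in both organisms, and the green culture in plastic says your medium is fine.

- Borrow or order disposable flasks today. Sterile 50 mL tubes will also do, with 5 to 10 mL in each, shaken at an angle with the caps loosened and taped. Set up enough to pool for the volume you need.

- If you have to use glass, choose flasks without rings, soak them overnight in 6 M HCl in a fume hood, and rinse about six times with Milli-Q. Treat even the clean-looking ones, and keep them for your own use afterwards.

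- Start a fresh preculture in plastic from your plate now. Cells from the glass flasks will have stored iron, which can delay production. Wash the preculture twice in your medium and inoculate at about 1%.

- Run Pseudomonas alongside in each type of vessel. It should turn yellow-green within a day or two, giving you an early sign that iron is low enough.

Start the main cultures as soon as the preculture is ready, with a second set a day or two later as insurance. Check CAS daily against uninoculated medium, harvest when you're back near 70%, then spin, filter and freeze the supernatant at −20 °C until Friday.

If the Pseudomonas goes green but the Rhodococcus lags, it's probably still using up stored iron, or is short of air in the tubes. Passage it once more in plastic with a smaller volume per tube, and keep the first cultures going in case they catch up.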